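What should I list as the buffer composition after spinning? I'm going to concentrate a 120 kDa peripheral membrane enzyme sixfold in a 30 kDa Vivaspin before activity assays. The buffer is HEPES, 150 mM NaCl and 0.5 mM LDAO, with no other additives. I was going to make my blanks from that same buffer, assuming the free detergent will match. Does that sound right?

Yes, it will match. Detergent buildup is a real concern with dodecyl maltoside in that device, and even with LDAO at 5 mM, which rises three- to fourfold over a tenfold spin despite its small micelles.

Your LDAO is at 0.5 mM, below its critical micelle concentration. At that level it passes freely through both Vivaspin and Amicon units at 30 and 50 kDa, so you need no correction or extra assay. List the free LDAO as 0.5 mM and make your blanks from the original buffer.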